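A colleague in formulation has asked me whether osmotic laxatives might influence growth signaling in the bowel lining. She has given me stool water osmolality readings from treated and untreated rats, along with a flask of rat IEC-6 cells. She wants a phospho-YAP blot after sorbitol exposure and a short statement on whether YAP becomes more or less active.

These bands reflect whichever pathway the dose engages. At 0.1 M sorbitol, roughly the rise in mouse colon after DSS, OXSR1 lowers YAP phosphorylation and boosts target transcription, apparently without needing NLK. At the textbook 0.2 M or more, phosphorylation climbs, which could invert my conclusion. I will subtract her untreated readings from the treated ones, add 1 mM sorbitol per mOsm/kg gained, and harvest at 20 minutes. With scant evidence and inconsistent results between labs, I must also titrate up to 0.4 M and check CTGF in these cells.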